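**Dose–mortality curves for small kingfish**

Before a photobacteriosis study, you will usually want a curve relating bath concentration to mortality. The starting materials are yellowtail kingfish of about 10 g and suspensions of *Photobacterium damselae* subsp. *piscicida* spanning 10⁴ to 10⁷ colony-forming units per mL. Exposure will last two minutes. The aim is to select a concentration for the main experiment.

Each point comes from bathing a group and counting deaths, so it reflects entry as well as dose. This bacterium crosses skin and mucus poorly. Although injection kills readily, intact kingfish survive these baths relatively well, with no consistent dose trend.

1. Get ethical approval, since you will wound fish.
2. Under anesthesia, make one 1–2 mm tail cut before the two-minute bath, because this makes mortality dose-dependent.
3. Build the curve in cut, unvaccinated fish from your cohort, so that it matches the experiment, and read your dose from it.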